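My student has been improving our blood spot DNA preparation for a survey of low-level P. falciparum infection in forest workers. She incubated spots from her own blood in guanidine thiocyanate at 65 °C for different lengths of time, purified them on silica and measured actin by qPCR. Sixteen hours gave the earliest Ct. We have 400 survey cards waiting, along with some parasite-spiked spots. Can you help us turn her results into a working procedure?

Those numbers arise because human DNA recovery improves with prolonged lysis. Sparse Plasmodium DNA can do the opposite, becoming undetectable overnight, so her best condition could make infected workers look uninfected.

Write one hour at 65 °C into the procedure, followed directly by purification. Since the evidence comes from only one laboratory, have her repeat the comparison using at least three spiked spots per time, near 2,000 parasites/mL, with duplicate reactions. Let parasite 18S decide. Thereafter, extract one such spot and a blank with every batch, and distrust negatives whenever the spiked spot fails.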